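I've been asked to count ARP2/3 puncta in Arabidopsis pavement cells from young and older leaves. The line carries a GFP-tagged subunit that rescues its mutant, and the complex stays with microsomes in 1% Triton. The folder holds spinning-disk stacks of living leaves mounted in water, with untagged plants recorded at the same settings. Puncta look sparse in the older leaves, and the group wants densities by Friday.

These images arise when GFP on the complex emits light from wherever it sits in an intact cell. What I can count depends on how much tagged protein gathers there and how well the microscope detects it.

Could the sparse signal reflect loss during preparation? That is a concern in immunostaining, where aldehyde fixation followed by detergent can remove ARP2/3 even though it resists Triton in microsomes. For that work I would crosslink with MBS before and during fixation. But these leaves were alive and in water. Their membranes were intact, and nothing could have rinsed the complex out, so there is no reason to add a crosslinker.

I'll do the ordinary analysis. I'll use untagged leaves of each age to establish background, choose one detection rule, and count puncta per unit of cortical area over equal depths. I'll hide the age labels while scoring and average cells within each plant before comparing groups. If older leaves still come out lower, I'll report fewer detectable puncta per area.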